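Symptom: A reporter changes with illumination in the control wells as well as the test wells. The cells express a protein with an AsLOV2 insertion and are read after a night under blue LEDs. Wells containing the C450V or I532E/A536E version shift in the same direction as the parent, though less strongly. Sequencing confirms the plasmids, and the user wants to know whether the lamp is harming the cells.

Likely cause: The mutants may still be switching. Losing Cys450 does not always stop signaling, and I532E/A536E only partly imitates the lit state. After overnight exposure, either can retain roughly a twentyfold response in a switch whose full range exceeds a hundredfold.

Diagnosis: Before dimming the lamp, expose the protein without AsLOV2 to the same intensity and duration, with matched dark wells. If it stays steady while the mutants move, suspect residual switching rather than phototoxicity.

Remedy: Replace the dark-state control with Q513L (full-length phototropin numbering), which disrupts the relay from flavin to the Jα helix. Do not count on C450A, because it blocks the same step as C450V. Measure plain cells for background and calculate (dark − background)/(light − background). Accept the replacement only if this is close to one and its output resembles the parent's in darkness, which excludes a dead protein. If you retain the older mutants, keep the parent's full detection range.

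Caution: Laboratories report differing outcomes, and Q513L may not lock every fusion. Repeat this check for each construct.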